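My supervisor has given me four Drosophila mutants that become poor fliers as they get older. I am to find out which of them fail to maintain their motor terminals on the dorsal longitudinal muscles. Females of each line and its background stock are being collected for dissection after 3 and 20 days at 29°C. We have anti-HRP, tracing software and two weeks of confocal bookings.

My instinct is to rank the lines by arbor shrinkage, but that could miss all four. HRP shows membrane regardless of whether synapses survive on it, and deteriorating arbors often lengthen or stay the same size.

So I need Synapsin and dPak antibodies in the stain at both ages. I will image one fixed region and depth of fiber D and mark boutons with only HRP displayed, since choosing them by Synapsin would drop the depleted ones. My main number for each marker will be 100 × positive boutons / all boutons, with the cutoff set on young controls.

I will also record length, tested in both directions, and boutons per 1,000 µm alongside raw counts, because growth alone dilutes density. Background stocks change too, so each line gets a genotype-by-age test against its own.

Excess marker loss would point to a maintenance defect even on a growing arbor. It would not prove failed transmission, and I still need flight scores at both ages. The evidence for this pattern rests on few animals, so I will pilot one line first.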